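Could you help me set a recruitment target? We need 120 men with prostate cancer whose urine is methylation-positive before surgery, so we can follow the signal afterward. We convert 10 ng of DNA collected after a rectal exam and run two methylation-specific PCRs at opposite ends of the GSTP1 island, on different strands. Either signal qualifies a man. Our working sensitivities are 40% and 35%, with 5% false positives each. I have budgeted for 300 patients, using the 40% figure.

Plan provisionally on about 220 patients. Your assays will probably qualify substantially different men. Even after an exam, 10 ng holds few tumor copies, and fragmentation and conversion leave each assay with its own templates to catch or miss.

1. Calculate the yield under independence: U = 0.40 + 0.35 − 0.40 × 0.35 = 0.61.

2. Trim the gain modestly, because both assays depend on tumor shedding: 0.40 + 0.7 × (0.61 − 0.40) is about 0.55. Dividing 120 by this gives about 220, before any margin for chance or withdrawal.

3. Treat false positives the same way. Two rates of 5% become about 8%, which matters when you interpret a signal after surgery.

4. Run both assays on your first recruits and on cancer-free controls. The 0.7 has little evidence behind it, and your pair could be largely redundant or effectively independent. Replace it with (C − M)/(U − M), where C is the observed either-positive rate, M is the better single rate, and U is recalculated from those samples. Bootstrap patients for an interval before releasing any budget.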